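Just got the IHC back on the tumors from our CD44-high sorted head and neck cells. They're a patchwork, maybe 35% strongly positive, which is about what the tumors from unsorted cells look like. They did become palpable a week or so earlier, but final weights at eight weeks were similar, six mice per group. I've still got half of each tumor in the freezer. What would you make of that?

It looks as though your CD44-high cells rebuilt the original mixture, which is a common result. They may have produced CD44-low progeny, as a stem cell model predicts, or CD44 may simply mark a state that cells move in and out of. Outgrowth of contaminating low cells is less likely if post-sort purity exceeded about 95%, though a small minority can take over if it grows better in the mouse.

The earlier onset hints at better engraftment, but a week by palpation with six mice per group is weak evidence. Unsorted cells also contain CD44-high cells, so you would expect only a modest head start. I'd report similar endpoint composition and weight, with possibly shorter latency.

Score the slides blind and look at where the staining sits. CD44 at the edges of tumor nests, with involucrin in their centers on adjacent sections, would support differentiation. If the frozen halves were viably cryopreserved, you can exclude mouse cells, re-sort and reimplant. If snap-frozen, save them for RNA or protein, though bulk measurements will probably look alike.

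To test tumor initiation, compare high, low and unsorted cells at 100, 1,000, 10,000 and 100,000 cells, about six sites each, and analyze take with ELDA. First, though, culture both sorted fractions and repeat flow weekly for three weeks. If both return to the starting mixture, plasticity is your likeliest explanation.

Because CD44 expression can change, staining cannot show which cells built the tumors. If you need that claim, barcode the two fractions separately, remix them and compare their shares in the inoculum and each tumor.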